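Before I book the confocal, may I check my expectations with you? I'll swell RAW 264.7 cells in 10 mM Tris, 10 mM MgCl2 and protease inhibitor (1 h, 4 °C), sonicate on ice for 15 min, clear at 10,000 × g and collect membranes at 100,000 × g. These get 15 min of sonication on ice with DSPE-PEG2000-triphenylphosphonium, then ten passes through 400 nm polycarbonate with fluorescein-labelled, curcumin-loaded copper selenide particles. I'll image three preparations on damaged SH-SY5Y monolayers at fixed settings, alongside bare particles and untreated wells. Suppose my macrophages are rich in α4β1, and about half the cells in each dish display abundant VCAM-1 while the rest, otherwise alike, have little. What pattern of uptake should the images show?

The pattern depends on whether α4β1 reaches the particle surface in working order. Your lysis is cold, detergent-free and protected against proteases, and it contains magnesium with no chelator, which suits an integrin that needs divalent cations. The long sonications may damage some protein, and some membrane will end up inside out. However, nearly all the integrin would have to be lost or hidden to abolish targeting, and that is unlikely with a rich source kept properly cold. PEG2000 extends only roughly 4 nm, against roughly 10 to 20 nm for the integrin, so it should not bury the binding site.

Triphenylphosphonium could also promote uptake through its positive charge, regardless of VCAM-1. To erase the contrast, that route would have to overwhelm multivalent integrin binding. On a negatively charged membrane coat it is more likely to add background in both populations, especially with long incubations or high doses.

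The fluorescence also needs some care, because copper selenide and acidic endosomes can dim fluorescein, while curcumin emits in the same channel. This could distort the brightness ratio between coated and bare particles, but it applies about equally to neighbouring cells given the same preparation, so it should not create or reverse a difference between them.

I would expect a mosaic in the coated-particle wells, with roughly half the cells, those rich in VCAM-1, showing more cytoplasmic puncta and their neighbours showing weaker but detectable uptake. Bare particles should give a more even signal unrelated to VCAM-1, probably below that of the bright cells, and untreated wells should show only autofluorescence. The size of the difference cannot be predicted from these details. Go ahead and book, adding a far-red VCAM-1 stain after uptake to identify the two populations and taking z-stacks to separate internalised particles from those on the surface.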